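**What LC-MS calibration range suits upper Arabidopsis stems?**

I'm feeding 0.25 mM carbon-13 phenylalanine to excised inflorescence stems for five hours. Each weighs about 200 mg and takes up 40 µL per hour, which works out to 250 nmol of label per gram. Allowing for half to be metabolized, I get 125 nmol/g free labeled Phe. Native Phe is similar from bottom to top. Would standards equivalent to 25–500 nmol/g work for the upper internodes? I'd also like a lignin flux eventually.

Your upper samples will probably contain only a few nmol/g, well below your lowest standard. Expect free label above the first 2 cm to be about 20–30 times lower than at the base. The lignifying base meets the feed first and apparently strips Phe from the xylem. Uniform native Phe tells you nothing about that delivery.

Your 250 nmol/g is only a ceiling on the whole-shoot average. Feeding itself seems to speed consumption, and little absorbed label stays in the stem as free Phe, so subtracting a guessed half leaves far too much. I would proceed this way.

1. Cut under water, leave the cauline leaves on, and feed in Murashige and Skoog medium. Rinse the harvested pieces.
2. Before the main run, measure labeled and unlabeled Phe in consecutive 2 cm segments. Treat leaves, flowers and siliques as separate samples.
3. Center the upper-stem standards on one-twentieth of the basal labeled value. Start with roughly 0.2–100 nmol/g and adjust against a pilot extract. Make sure you also cover unlabeled Phe, at tens of nmol/g.
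4. For flux, pool about ten basal 2 cm segments per replicate. Whole stems would dilute the signal and mix differently labeled tissues.
5. Harvest at several times and fit the slope of labeled lignin. Cleavage assays release only some subunits, so multiply by your own ratio of total lignin to released monomers.
6. Follow pool sizes alongside enrichment, which is labeled/(labeled + unlabeled). Pools can keep growing after enrichment levels off.
7. Compare feed concentrations before calling the flux native, since a high dose may raise lignification and change monomer ratios.

The size of the drop is known only for a narrow set of conditions, and basal capture is an inference. Let your pilot settle the range, and repeat it if you change dose, duration, precursor or genotype.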